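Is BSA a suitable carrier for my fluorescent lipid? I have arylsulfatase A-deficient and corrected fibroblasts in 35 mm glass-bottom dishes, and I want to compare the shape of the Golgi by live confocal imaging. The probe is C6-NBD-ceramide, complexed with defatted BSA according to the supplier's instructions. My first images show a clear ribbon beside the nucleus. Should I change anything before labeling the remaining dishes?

You can keep the BSA. The carrier becomes a concern when you load sulfatide, which is negatively charged and enters rather poorly from albumin. A cationic transfection reagent such as FuGENE HD can deliver several times more of that lipid, probably by forming positive complexes with it. Your probe is ceramide, which is uncharged, so there is no reason to expect that benefit. The cells' enzyme defect doesn't change this.

Follow the ordinary staining procedure. Incubate the cells with about 5 µM ceramide-BSA complex for 30 minutes at 4 °C, rinse with cold medium, and warm them in fresh medium for about 30 minutes at 37 °C. Rinse again and image without phenol red. NBD bleaches readily, so keep the laser power low and the exposures brief.

You can also discard the spent medium. People measuring turnover save it to recover exported products, but you are measuring the shape of an organelle. Just use identical timing and microscope settings for both lines, and score the images blind.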